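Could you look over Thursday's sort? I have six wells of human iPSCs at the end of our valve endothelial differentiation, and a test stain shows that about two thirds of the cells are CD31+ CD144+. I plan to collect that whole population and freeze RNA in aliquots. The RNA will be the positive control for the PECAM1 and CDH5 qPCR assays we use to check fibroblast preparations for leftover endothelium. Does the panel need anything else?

Your two readouts, PECAM1 and CDH5, are expressed by endocardial and vascular cells alike, so generic endothelium will do and your gate is right.

Valve protocols do yield vascular cells within the CD31+ CD144+ population. That matters when the RNA is meant to represent endocardium or valve, because the mixture inflates vascular transcripts and dilutes endocardial ones. For that kind of work, you would go on to collect LEPR+ CLDN5− cells. Your control makes no claim about subtype, and splitting it would only cost you cells and antibody.

Go ahead as planned:

1. Dissociate gently, and stain for CD31, CD144 and viability.
2. Gate live singlets, using your usual staining controls to place the boundaries.
3. Collect every double-positive cell, and rerun a small sample to check the sort.
4. Extract the RNA and freeze it in single-use aliquots.
5. Confirm that both assays amplify from one aliquot, and that the no-template and no-reverse-transcriptase controls stay negative.

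Label the tubes "iPSC-derived endothelium, CD31+ CD144+" so that later users know what they contain.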